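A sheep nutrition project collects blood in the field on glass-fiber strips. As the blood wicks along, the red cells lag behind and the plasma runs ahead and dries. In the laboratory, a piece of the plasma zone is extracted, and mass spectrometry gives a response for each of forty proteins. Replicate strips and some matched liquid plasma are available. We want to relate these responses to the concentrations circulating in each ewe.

Model the response of protein p on strip s as

R(p,s) = C(p) × e(p) × b(s) × A × g.

Here C is concentration, e combines the protein's recovery and detector response, b is a strip-wide offset, A is the area cut, and g is the average relative yield over that area.

Dividing by area alone assumes that g is constant. In fact, within 5 mm of the red cells it can be nearly twice its value elsewhere, and afterward it falls slowly. Abundant and scarce proteins share this pattern, so an absence of hemolysis is no reassurance. Each term now dictates a step.

1. Determine g first, since it can contribute the largest general error. Section triplicate strips from at least two ewes every 5 mm from the red-cell edge, and locate where raw response per area flattens.

2. Hold g fixed. Unless the profile disagrees, reject the first 5 mm and extract one full-width piece from 5 to 20 mm, entirely within plasma. Yield drops roughly a quarter along it, so identical placement matters.

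3. Convert A to volume using V = kA. A factor of about 7.8 µL/cm² applies to one device, but obtain your own k from matched liquid plasma.

4. Remove b. Plot every protein's relative deviation from its replicate mean. A common shift indicates b, which also multiplies total protein T. Consequently, R′ = R × (mean T / this strip's T) cancels the offset. Across animals it cancels real differences in T as well, so preserve R.

5. Test e, which survives these operations. Require each target's coefficient of variation to be below 20%, and inspect its strip-to-liquid ratio in several ewes, whatever the overall correlation. Red-cell proteins tend to be inflated, while hydrophilic and nucleic-acid-binding proteins may be underrecovered.

This argument supports consistency without proving accuracy. The shape of g is unexplained and comes from sparse human data. Remeasure it for different membranes, blood volumes, unusual hematocrits or short plasma zones, and do not apply it to ordinary blood spots.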